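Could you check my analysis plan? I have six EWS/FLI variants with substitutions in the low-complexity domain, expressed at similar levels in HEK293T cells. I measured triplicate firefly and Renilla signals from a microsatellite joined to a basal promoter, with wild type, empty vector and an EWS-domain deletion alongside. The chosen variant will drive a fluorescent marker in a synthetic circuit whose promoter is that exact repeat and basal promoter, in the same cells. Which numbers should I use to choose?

Use the data you have. An isolated repeat can mislead when you want to declare a mutant generally inactive, since it may still work at a native promoter and some endogenous genes. Your circuit uses the very promoter you assayed, so a native reporter would not change your choice. Divide each firefly/Renilla ratio by the empty-vector ratio to get F, then rank variants by (F_variant − 1)/(F_wild-type − 1). Discard those within the deletion control's replicate range, and pick one with the strength your circuit needs.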